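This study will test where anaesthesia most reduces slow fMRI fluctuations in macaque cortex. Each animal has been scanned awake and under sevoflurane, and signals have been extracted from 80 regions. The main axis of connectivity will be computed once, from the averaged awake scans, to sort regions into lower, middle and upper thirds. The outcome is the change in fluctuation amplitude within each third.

Default embedding settings can conceal effects when gradient range is compared between states on a coarse atlas, and such comparisons warrant planned variation of kernel and density. Here, a single awake gradient supplies only region labels, and its range never enters the outcome. We will therefore use the customary diffusion embedding, with normalized angle, 10% density and alpha 0.5. Regions will be ranked on the first gradient and assigned to fixed thirds. Amplitude will then be modelled by state, third and their interaction, with animal as a random effect.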